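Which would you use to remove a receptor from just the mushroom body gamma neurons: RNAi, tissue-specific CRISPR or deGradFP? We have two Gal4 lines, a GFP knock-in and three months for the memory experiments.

I'd use RNAi, since it fits three months and is easily restricted to adults. Use two non-overlapping hairpins with your cleaner gamma driver and tub-Gal80ts, raising at 18°C and shifting adults to 29 or 30°C for five to seven days. Confirm key results with the second driver, and include parental, uninduced, odor and shock controls.

Start building stocks now, including the GFP knock-in so you can check protein loss in the gamma lobes before training flies. Check the other lobes in the same brains, since Gal4 too weak to show with a reporter may still drive RNAi.

If knockdown is weak, add UAS-Dicer-2 for long hairpins, or use CRISPR if guide stocks already exist, accepting mosaic and usually developmental knockout. I'd choose deGradFP only if the tag is cytoplasmic and the knock-in has normal memory when homozygous, since every copy must be tagged and degradation of membrane proteins varies.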